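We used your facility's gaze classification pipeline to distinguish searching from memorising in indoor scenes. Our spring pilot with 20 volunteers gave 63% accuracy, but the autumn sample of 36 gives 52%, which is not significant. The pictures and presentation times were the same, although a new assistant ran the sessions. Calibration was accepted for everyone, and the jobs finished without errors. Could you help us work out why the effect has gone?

My best bet is that the pilot overestimated the effect. Accuracy from 20 people is noisy, and it is inflated if features or settings were chosen on those same data, or if one person's trials appeared in both training and test sets. Rerun both samples with the same pipeline version and fixed settings, holding out whole participants, and compare confidence intervals. Shuffled labels should score near 50%, and much higher suggests leakage. If spring falls towards 50%, there may be no discrepancy to explain.

If the pipeline fits hidden Markov models, their random starting values can also shift accuracy and significance, though probably not enough to explain your whole gap. Refit both samples under at least ten seeds chosen beforehand to see whether spring holds up, and report them all.

Next I'd suspect the instructions. If the new assistant stressed the memory test or search targets less, people may have viewed both conditions alike. Compare search performance and memory scores between samples, and have both assistants demonstrate their briefing. A weakened manipulation needs new sessions with a written script.

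Then check labels and data quality, since neither an error-free job nor an accepted calibration guarantees them. Trace a few autumn participants' condition labels back to the presentation logs, especially across counterbalancing orders, and compare track loss and validation error. Correct any labels and apply identical exclusions to both samples.

I'd start by plotting accuracy per participant. A cluster well below chance suggests swapped labels, while accuracy that falls with track loss suggests recording problems. If everything checks out, report both samples, give autumn more weight, and conclude that the effect is small or absent with these features.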